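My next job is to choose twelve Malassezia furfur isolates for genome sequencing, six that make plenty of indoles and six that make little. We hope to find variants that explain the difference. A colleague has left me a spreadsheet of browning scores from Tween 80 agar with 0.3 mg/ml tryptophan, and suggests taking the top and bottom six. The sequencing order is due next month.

Before ordering anything, I must rescore the collection on peptone-free mDixon, with and without tryptophan. The bottom six could be competent producers that Tween 80 agar fails to bring out at this dose. Colour reflects how each strain responds to carbon, inorganic sulfur and nitrogen, so I could end up chasing variants for nutritional preference. I will also grow the pale candidates on glucose minimal agar with salts, lipids and sulfate. Only those that grow well and remain pale on both can go forward for chemical confirmation and sequencing.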